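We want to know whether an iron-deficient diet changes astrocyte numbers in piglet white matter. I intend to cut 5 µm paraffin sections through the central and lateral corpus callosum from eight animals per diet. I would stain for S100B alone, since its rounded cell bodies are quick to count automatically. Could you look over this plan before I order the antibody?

A quick S100B count could mistake a difference in labeling for a difference in astrocyte number. In thin paraffin sections of young adult mouse brain, it can miss a third or more of lateral callosal GFAP-positive cells while labeling nearly all at the midline. Treat that as a risk in piglets. Include GFAP, without assuming it finds every astrocyte, and count the regions separately. Co-stain about three piglets per diet and score confirmed astrocytes lacking S100B in blinded z-stacks. Keep S100B, excluding oligodendroglia, only where it misses few on both diets.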